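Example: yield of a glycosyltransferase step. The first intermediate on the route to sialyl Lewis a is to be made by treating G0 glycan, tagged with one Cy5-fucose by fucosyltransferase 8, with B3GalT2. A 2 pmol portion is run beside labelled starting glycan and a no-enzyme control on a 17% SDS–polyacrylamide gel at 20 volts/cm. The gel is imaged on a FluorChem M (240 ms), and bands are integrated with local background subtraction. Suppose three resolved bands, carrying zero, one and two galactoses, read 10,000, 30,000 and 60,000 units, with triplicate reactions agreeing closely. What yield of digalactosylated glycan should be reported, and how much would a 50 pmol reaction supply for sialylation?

Your imager responds to Cy5, and each glycan carries exactly one on its core fucose, whatever its galactose count. Neutral galactoses at the ends of the antennae should barely affect the dye's brightness, so the band signals should track moles without any correction for size.

Self-quenching or saturation could make the strongest band read low. However, a picomole or so in a few microlitres of gel is roughly submicromolar, far too dilute for appreciable quenching between singly labelled molecules. And although 60,000 looks close to a 16-bit camera's ceiling, it is a sum over many pixels, whereas saturation happens pixel by pixel. For the true yield to be even 70%, that band would have to have lost over a third of its signal. Nothing here suggests that, and the peak pixel values in your existing image would show any clipping.

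Something else fluorescent, such as leftover GDP-Cy5-fucose or its breakdown product, could also lie under a product band. But it would appear in the starting-glycan or no-enzyme lane too. If B3GalT2 had done nothing, your reaction would look like those lanes, with the glycan all at the G0 position. Two new, slower bands formed at the expense of G0 are what successive additions to its two terminal GlcNAcs should give. B3GalT2 also makes the β1,3 linkage you need for sialyl Lewis a.

Report a 60% yield of digalactosylated glycan, from 60,000 out of 100,000 total units, with 30% monogalactosylated and 10% unreacted. At the same conversion, a 50 pmol reaction supplies about 30 pmol of digalactosylated glycan for sialylation, before any purification losses, or about 29 pmol if the 2 pmol gel sample comes out of it. Unless you separate them, about 15 pmol of monogalactosylated glycan and 5 pmol of G0 will accompany it.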